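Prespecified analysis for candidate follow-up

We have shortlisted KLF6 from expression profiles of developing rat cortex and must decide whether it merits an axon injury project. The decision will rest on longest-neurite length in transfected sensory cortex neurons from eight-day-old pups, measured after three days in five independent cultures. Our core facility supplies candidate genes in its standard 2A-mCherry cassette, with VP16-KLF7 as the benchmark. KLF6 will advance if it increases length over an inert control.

Only data from untagged KLF6 will determine advancement. The standard cassette can mask the bulk of KLF6's activity while the closely related benchmark still performs, so we could wrongly discard a useful gene.

We will request KLF6 with its stop codon restored. Every transfection will contain equal total DNA, comprising one part separate EGFP plasmid and four parts candidate or control plasmid. Culture means from green neurons will be compared.

Because the cassette's cost is thinly documented, we will measure it in additional wells. A negative result there will not disqualify KLF6.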